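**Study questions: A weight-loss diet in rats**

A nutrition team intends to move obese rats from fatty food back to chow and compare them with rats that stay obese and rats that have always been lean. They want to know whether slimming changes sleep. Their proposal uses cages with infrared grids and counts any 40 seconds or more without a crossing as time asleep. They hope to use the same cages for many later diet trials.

Measure sleep by EEG/EMG in all three groups, and use the grids to report locomotor activity.

**1. Why is the proposed sleep score inadequate?**

In diet-induced obese male mice, the 40-second rule fails to recover the one to two extra hours of daily sleep known from EEG, although the counts show reduced activity. Substituting 20, 30 or 50 seconds also fails. Rats and recently switched diets lie outside that evidence, so the team should consider its score unvalidated. Three similar group means would not show that slimming has no effect on sleep.

**2. How should the measurements be made?**

Give every group, including the always-lean controls, the same housing. Record EEG/EMG and total each rat's sleep per day, since these signals separate sleep from lying still while awake. For locomotion, let the rats adapt to single cages for one week, then record crossings for three days at 10-second resolution. Report two-hour, light-phase, dark-phase and 24-hour counts, without translating a change in counts into a change in sleep.

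**3. What would justify using the grids for sleep in later trials?**

The team would need simultaneous EEG and beam recordings from lean and obese rats. It should confirm normal weight gain, because bench experience, rather than a controlled comparison, indicates that tethered mice in sparse beam cages gain poorly on fatty food. It should then calculate obese-minus-lean sleep by each method. Beam scoring passes only if EEG shows an excess and the beams recover a similar amount. Two null results do not count, because there would have been no excess to detect. A pass in steadily fed rats would not cover the period just after a diet change. For the slimming trial, the team should therefore schedule EEG/EMG for all three groups and make that daily total its primary endpoint.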